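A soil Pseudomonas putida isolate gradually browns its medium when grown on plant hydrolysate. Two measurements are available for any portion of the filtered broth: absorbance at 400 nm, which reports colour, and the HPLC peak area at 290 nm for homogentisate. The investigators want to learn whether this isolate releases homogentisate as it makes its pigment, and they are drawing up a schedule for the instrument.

Consider a plausible model in which cells release homogentisate, H, at rate r(t). It oxidizes to intermediates, I, which slowly form pigment, P:

dH/dt = r(t) − k₁H

dI/dt = k₁H − k₂I

dP/dt = k₂I

HPLC measures H, whereas colour mostly reflects P. Once release subsides, H decays with a half-life of 0.693/k₁. The rate of darkening, however, depends on I. If k₂ is much smaller than k₁, darkening continues long after H has disappeared. Neither deep colour nor rapidly rising colour therefore guarantees a peak. Very early samples also fail, because little has been released. For a short burst of release, first colour is the earliest visible sign that H has been supplied.

It follows that you should collect at the first visible browning, then immediately clarify, acidify and freeze. Bracket that point at spacings of 12 hours or less, since a half-day error may forfeit most of the signal. If brown broth tests negative, move earlier.

The mechanism is probable rather than proven, and the timing derives chiefly from one *Aeromonas* strain. Check it by plotting both measurements against time for this isolate.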